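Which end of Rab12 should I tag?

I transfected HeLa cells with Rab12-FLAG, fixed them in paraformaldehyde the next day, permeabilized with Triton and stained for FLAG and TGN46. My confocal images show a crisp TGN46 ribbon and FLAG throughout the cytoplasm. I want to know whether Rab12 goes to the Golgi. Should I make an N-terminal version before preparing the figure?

Wash out the cytosol before you reclone. Overexpressed Rab12 has a soluble pool that can hide its Golgi pool with the tag at either end. Paraformaldehyde crosslinks that pool in place, so your Triton comes too late.

Make ice-cold buffer containing 110 mM potassium acetate, 20 mM HEPES at pH 7.2 and 2 mM magnesium acetate, plus a 5× version. Gently rinse the live cells twice in 1×, then give them 40 µg/mL digitonin in 1× for 5 minutes on ice. Rinse in 1×, soak in 5× for 5 minutes, and rinse in 1× again. Only then fix and stain.

Labs have had mixed results, so check against unextracted and untransfected coverslips. The haze should clear, the ribbon should keep its shape, and only transfected cells should stain for FLAG. If all the FLAG disappears, use 1× for the soak. Whatever remains represents only the extraction-resistant pool.

An N-terminal tag is still the safer design, because Rabs are prenylated at the C-terminus, but it won't clear the haze.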